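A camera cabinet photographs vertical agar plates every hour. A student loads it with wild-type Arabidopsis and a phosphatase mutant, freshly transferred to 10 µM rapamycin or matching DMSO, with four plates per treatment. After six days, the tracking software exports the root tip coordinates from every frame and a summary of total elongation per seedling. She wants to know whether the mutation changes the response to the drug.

**1. What is wrong with the usual comparison of total elongation?**

It assumes steady inhibition. On agar, the effect of 10 µM rapamycin can disappear within a day or two, possibly because the drug precipitates. Two inhibited days averaged with four normal ones leave about a third of the effect, and any gap between genotypes shrinks too.

**2. What should she calculate from the coordinates?**

She should extract the distance grown in each 24-hour interval. For each genotype and day, R = mean treated increment / mean DMSO increment, with uncertainty estimated across plates. If R climbs towards 1, she should use one early window for both genotypes, probably days one and two, and test the genotype-by-treatment interaction on log growth, accounting for plate. She should also report the full curves and recovery times.

**3. Would late recovery demonstrate resistance?**

No, because the compound may have stopped acting. Evidence for this fading is limited, so she should check her own curves against plates containing the stable TOR inhibitor AZD-8055. Recovery only on rapamycin suggests a problem with that compound.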